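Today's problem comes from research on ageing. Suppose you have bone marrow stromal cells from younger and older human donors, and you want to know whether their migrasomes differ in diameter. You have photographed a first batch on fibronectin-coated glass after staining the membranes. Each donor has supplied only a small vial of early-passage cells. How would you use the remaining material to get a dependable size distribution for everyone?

Work backwards with me. A distribution takes many migrasomes, and you have few cells, so you need a high yield from each. That brings us to the glass.

We reach for fibronectin because we picture a cell crawling away and leaving fibres behind. But a stromal cell can sit still, pull in its margin and leave fibres that bear migrasomes too. The best surface for travel therefore need not be the most productive. Expect more from poly-L-lysine, probably because it anchors the fibres better.

So apply poly-L-lysine at five micrograms per square centimetre, seed thinly and fix at about twenty-four hours. Waiting longer risks losing attached migrasomes. Photograph all the way around each cell, and measure the small triangular forms along with the large round ones, or you will skew your diameters.

The evidence for this coating is narrow. Before committing precious vials, compare median counts against equally coated fibronectin using spare cells. Then put every donor on the same surface, compare the age groups with donors as your replicates, and state which surface your conclusion applies to.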